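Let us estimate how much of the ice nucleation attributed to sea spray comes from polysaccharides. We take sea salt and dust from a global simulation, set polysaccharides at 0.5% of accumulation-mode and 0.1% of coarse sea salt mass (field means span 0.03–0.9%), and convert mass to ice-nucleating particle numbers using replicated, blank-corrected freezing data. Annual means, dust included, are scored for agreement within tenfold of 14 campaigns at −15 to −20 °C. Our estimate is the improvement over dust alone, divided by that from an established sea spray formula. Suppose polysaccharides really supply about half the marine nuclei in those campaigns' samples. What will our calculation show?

We might expect a ratio near 0.5, with half the nuclei delivering half the improvement. But our predicted polysaccharide nuclei scale directly with the mass fractions we chose, and the field means span thirtyfold, or about 1.5 orders of magnitude. That is most of the width of our scoring window. If our fractions are several times too high, polysaccharides will appear to explain everything, and if they are several times too low, many predictions may fall short of the window. Careful freezing measurements cannot correct this input.

Even correct fractions would not reliably return one half. A twofold shortfall is only 0.3 log units, so most predictions that pass with all the marine nuclei would also pass with half of them.

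We will therefore probably obtain a ratio above 0.5, perhaps near 1, if our fractions are about right, and it could move widely if they are not. It does not measure the polysaccharide share. For that, we should compare polysaccharide-derived and total marine nuclei in matched samples, using measured polysaccharide concentrations.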